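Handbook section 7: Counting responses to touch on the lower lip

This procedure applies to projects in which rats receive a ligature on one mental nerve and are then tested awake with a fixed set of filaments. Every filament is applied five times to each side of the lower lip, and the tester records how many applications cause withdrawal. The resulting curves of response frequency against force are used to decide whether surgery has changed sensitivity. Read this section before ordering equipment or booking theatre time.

1. Teach rats over about 12 days to eat uninterruptedly from your fingers while upright. This presents the lip and stops them chasing filaments.
2. Extend the set to 40 g. Feeding animals usually need around 16–32 g to withdraw, so stopping at 15 g misses much of the curve.
3. Record three preoperative curves per side to confirm that the range suits your animals.
4. Judge each side against those curves and sham rats. The intact side can grow less responsive after surgery, making an unchanged injured side appear hypersensitive.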